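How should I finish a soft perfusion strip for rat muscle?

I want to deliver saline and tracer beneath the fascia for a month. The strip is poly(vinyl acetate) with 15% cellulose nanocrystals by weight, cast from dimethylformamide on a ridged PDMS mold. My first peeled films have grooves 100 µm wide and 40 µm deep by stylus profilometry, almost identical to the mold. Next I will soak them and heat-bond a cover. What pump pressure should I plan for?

Best answer: You cannot tell from that depth. Films that are simply cast and peeled copy the mold beautifully, but keep only a quarter to a half of their depth through soaking and bonding. Yours would end up about 10–20 µm deep, and swelling will not make up the loss. Press the dried film before it leaves the mold.

Also change to ridges about 50 µm wide. The wet composite softens to roughly 5 MPa, so adhesion can pin a wide roof to the floor, and even pressed 100 µm channels can close once implanted.

1. Cast on the new mold and dry under vacuum at 60 °C for one week.
2. Heat-press the film and mold together between PTFE sheets at 90 °C for one hour. There is no established pressure, so find the lowest that lets test pieces survive bonding. Accept slightly shallower grooves.
3. Cool and demold. Soften a brittle film with water droplets, then redry it under vacuum at 60 °C for 30 minutes.
4. Press the cover in the same way on its flat casting slab.
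5. Soak both layers overnight in deionized water at 20 °C, align them, and bond at 50 °C for 15 minutes.
6. Section a bonded spare and measure its channel height h.
7. Push air through every strip under water, keeping only those that bubble solely at the outlets.

Now estimate ΔP ≈ 12μLQ/[wh³(1 − 0.63h/w)], where μ is viscosity, L is length, Q is flow rate and w is width. Halving h raises the prediction about sevenfold, although the formula is rough for deformed channels.

Long-term evidence for the 50 µm width is thin, and the limit depends on depth, cover thickness and wet stiffness. Check flow in your own pilot implants.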